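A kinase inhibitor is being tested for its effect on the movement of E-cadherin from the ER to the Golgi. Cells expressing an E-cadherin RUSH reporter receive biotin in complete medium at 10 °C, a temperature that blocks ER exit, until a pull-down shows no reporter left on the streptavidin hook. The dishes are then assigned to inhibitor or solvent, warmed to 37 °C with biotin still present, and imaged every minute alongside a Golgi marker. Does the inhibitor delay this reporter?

Golgi arrival time in a RUSH assay ordinarily includes biotin uptake and unhooking. A treatment that is already acting when biotin is added may slow those steps and so imitate a transport defect. Since every RUSH cargo shares them, a claim of general slowing needs support from a different release mechanism and from an endogenous cargo that requires no trigger.

Here, unhooking was complete before any cell met the inhibitor, and the question concerns one cargo. The standard analysis is therefore sufficient.

Take the start of warming as time zero. Measure reporter intensity G within the region outlined by the Golgi marker until the signal peaks. For each cell, fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), and calculate the half-time as ln(2)/k. Include and report a lag if the residuals call for one.

Begin with about 20 cells per condition and three independent experiments. Report the inhibitor-to-solvent ratio of half-times with its confidence interval. An interval lying wholly above one supports the conclusion that the inhibitor slows this reporter's journey to the Golgi.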